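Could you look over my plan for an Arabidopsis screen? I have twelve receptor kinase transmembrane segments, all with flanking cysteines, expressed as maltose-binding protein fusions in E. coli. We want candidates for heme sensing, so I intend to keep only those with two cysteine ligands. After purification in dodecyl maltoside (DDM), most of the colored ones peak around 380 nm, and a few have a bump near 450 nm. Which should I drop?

Keep them all for now. A detergent can cost heme one ligand without releasing it, so your screen could reject the very proteins you want. Those bumps may be remnants of two-thiolate sites.

Take the constructs with bumps first. Divide each membrane batch between freshly made 1% Triton X-100 and 2% DDM, then use 0.1% Triton or 0.2% DDM throughout the amylose purification. Keep the Triton cold and dark, since peroxides alter heme spectra. Read each eluate against its own buffer, and use a detergent-compatible protein assay.

Advance anything with distinct peaks near 370 and 450 nm in either detergent. Purify its cysteine mutants alongside it in that detergent, scoring band shape, since mutants can stay colored. Give the other constructs the same comparison before rejecting them. A lone 380 nm peak could also be free hemin, so check coelution on gel filtration. Confirm finalists by electron paramagnetic resonance.

Support for this effect is limited, and your plant proteins may be indifferent to detergent. The paired spectra will tell you, so report both.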